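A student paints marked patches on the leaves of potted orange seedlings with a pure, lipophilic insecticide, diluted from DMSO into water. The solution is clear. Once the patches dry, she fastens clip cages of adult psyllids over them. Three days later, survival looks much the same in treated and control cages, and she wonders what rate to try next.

**1. Does a clear solution guarantee exposure?**

No. Without surfactant, even a potent, fully dissolved compound can seem inactive, probably through poor spreading and uptake on wax.

**2. What should precede a higher rate or new solvent?**

She should repeat her rates with and without 0.01% Tween-80, giving each series its own vehicle control and keeping DMSO near 0.1% throughout.

**3. What would killing only with Tween mean?**

Provided controls stay healthy, formulation was limiting. Evidence across compounds is sparse, so this pairing is her check.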